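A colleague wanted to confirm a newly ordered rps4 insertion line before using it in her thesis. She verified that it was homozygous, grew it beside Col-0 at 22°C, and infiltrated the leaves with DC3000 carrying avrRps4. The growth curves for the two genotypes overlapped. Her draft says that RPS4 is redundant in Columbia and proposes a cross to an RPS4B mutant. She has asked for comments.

Most people would start that cross, or add replicates in the same chamber. Neither would reveal whether the apparent redundancy depends on temperature. At 22°C, Columbia has backup resistance, due partly to its SNC1 gene, that can hide the loss of RPS4 entirely. At 24°C, the backup can fail and leave the mutant fully susceptible while wild type still resists. Much more heat defeats the purpose, because wild type also succumbs around 28°C.

She should grow a fresh batch at 24°C and infect it there, with a logger among the rosettes and with light and humidity as before. She also needs empty-vector infections of both genotypes. The empty-vector mean log10 count minus the avrRps4 mean gives protection, and Col-0 protection minus mutant protection gives the share that requires RPS4.

This window rests on one laboratory's work and reports elsewhere are mixed, so she should run a matching 22°C set and repeat any difference independently. If the mutant remains protected when warmer, the cross becomes a sensible next step. For now, her draft can say only that RPS4 was not detectably required in Col-0 at 22°C.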